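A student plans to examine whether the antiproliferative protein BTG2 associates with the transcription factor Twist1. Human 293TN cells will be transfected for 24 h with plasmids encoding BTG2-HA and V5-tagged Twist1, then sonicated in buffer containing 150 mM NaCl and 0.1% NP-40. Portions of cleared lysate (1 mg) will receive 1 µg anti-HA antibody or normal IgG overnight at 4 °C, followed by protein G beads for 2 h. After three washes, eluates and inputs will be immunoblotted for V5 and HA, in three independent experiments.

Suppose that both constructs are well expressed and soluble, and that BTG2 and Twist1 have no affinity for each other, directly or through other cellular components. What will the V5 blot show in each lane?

I start with what the beads can retain. Anti-HA will capture BTG2-HA, but with no direct or bridged affinity, Twist1 should stay in the supernatant. Could it stick anyway? It is a basic, overexpressed protein incubated overnight, so a trace might. However, it is soluble, and three washes with ordinary salt and detergent should remove most carryover. Any sticking to beads or antibody should also appear with normal IgG, so it would not mimic specific enrichment.

I also wonder about the antibody light chain, which runs near 25 kDa, close to tagged Twist1. It would show if the secondary recognises the precipitating antibody, but then I would expect it in both precipitates, along with heavy chain near 50 kDa. Directly conjugated anti-V5 would avoid that ambiguity.

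So I expect a clear Twist1-V5 band in the input, at roughly 25 to 30 kDa, and no Twist1 band in either the anti-HA or the IgG eluate, or at most similar faint background in both. The HA blot should show BTG2 in the input and anti-HA eluate, confirming that the precipitation worked.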